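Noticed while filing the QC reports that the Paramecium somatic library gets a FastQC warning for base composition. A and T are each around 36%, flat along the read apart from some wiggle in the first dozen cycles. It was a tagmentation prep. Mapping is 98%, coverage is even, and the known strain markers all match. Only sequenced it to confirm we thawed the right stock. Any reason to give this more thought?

No, this is what a good Paramecium somatic library should look like. Both features have ordinary explanations:

1. A and T at 36% each give 28% GC, which is right for the macronuclear genome of an aurelia species. The flat traces and the agreement between A and T are what you want to see.

2. The wiggle in the first dozen cycles comes from the insertion preference of the Tn5 transposase. FastQC warns when A and T, or G and C, differ by more than 10% at any position, so tagmentation libraries routinely trip it. Those bases are real genomic sequence and do not need trimming.

With 98% mapping, even coverage and all the strain markers matching, the run has answered your question. Add a line to the QC record saying that the warning reflects tagmentation bias in an AT-rich genome, and go ahead with the stock.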